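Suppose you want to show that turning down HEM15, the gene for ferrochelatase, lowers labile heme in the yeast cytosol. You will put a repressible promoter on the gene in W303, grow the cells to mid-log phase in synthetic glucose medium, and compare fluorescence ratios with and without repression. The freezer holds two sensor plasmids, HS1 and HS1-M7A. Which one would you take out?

Take out both. M7A owes its familiar 20-60% occupancy to the defective HAP1 of S288C strains. W303 has functional Hap1, and in such cells M7A is often nearly empty without any heme deficiency, so it can barely fall. Sometimes it reaches 40%, which is why you measure. Place each sensor's untreated ratio between its own heme-depleted and heme-saturated references. If M7A clears both by more than noise, keep it. If it is at its floor and HS1 is well loaded, try HS1, and commit once you have confirmed that it responds to partial depletion with succinylacetone.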